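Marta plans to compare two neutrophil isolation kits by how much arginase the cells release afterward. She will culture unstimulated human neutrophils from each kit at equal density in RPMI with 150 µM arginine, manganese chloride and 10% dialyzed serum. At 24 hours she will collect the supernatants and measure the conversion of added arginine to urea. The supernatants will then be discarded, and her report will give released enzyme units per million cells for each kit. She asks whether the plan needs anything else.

Marta should run the enzyme assay as planned. She wants to know how much arginase activity is released, and urea formation measures that directly. The usual controls apply: a urea standard curve, a cell-free medium blank, a time-zero blank for urea already in each sample, and dilutions that keep the reaction linear.

Arginase activity becomes misleading when it is used to predict what a supernatant will do to T cells. In this medium, 24-hour neutrophil supernatant has substantial activity and still increases the proliferation of fresh, bead-activated T cells. Suppression comes at 48 to 72 hours, as arginine runs down. Anyone making a claim about suppression therefore has to measure proliferation at their own collection time, using supernatants prepared with and without an arginase inhibitor.

Marta's supernatants never reach a T cell, and her report stops at enzyme units. A proliferation assay would answer a question she has not asked, and an inhibitor in her cultures would interfere with the quantity she wants. She can go ahead and compare the kits on units per million cells.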